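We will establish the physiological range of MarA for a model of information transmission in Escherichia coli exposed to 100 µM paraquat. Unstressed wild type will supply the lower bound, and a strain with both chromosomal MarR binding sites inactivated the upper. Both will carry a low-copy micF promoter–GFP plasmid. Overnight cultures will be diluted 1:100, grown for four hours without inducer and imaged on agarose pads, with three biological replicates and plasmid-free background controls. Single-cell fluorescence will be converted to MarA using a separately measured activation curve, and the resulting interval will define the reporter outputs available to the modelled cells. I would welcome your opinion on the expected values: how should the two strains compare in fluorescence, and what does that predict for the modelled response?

The micF promoter is activated by MarA, SoxS and Rob through a shared binding site, so its fluorescence reports their combined activity. Inactivating the MarR sites raises MarA, but without inducer SoxS stays low. Paraquat acts mainly through SoxR, which strongly induces SoxS, a potent activator of micF.

The derepressed strain should therefore be clearly brighter than unstressed wild type, probably by several-fold. Would that interval bracket cells in paraquat? It would need MarA to be the main input under stress, and at 100 µM paraquat SoxS should dominate. Stressed cells could well be brighter than your upper bound, and the activation curve would wrongly assign their SoxS-driven signal to MarA.

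The model would thus cap its output at a level unrelated to the actual stimulus, probably understating the response and distorting the information estimate. Measure paraquat-treated wild type alongside a soxS deletion, and include SoxS as an input. If MarA is your real interest, measure it directly or use salicylate, ideally in a rob deletion.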